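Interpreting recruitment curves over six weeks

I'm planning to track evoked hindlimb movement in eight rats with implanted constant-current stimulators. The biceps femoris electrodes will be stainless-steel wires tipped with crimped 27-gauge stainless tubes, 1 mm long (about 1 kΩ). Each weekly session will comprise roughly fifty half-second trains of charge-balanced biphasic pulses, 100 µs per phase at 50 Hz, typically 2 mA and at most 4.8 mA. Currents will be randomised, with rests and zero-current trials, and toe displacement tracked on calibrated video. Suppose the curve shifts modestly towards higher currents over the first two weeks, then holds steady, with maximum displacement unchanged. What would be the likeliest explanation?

Let's picture what the muscle experiences. It receives about 25 seconds of stimulation a week, with rests, so we expect little fatigue or training. For the remaining time it is healing around a foreign object. Early swelling gives way to a thin fibrous capsule, which puts the excitable nerve branches slightly farther from the metal.

Could corrosion produce the same drift? Each tube has an outer area of roughly 0.013 cm², giving about 15 µC/cm² per phase at 2 mA and 37 µC/cm² at the maximum. The latter approaches the usual limit for stainless steel of roughly 40–50 µC/cm², but the pulses are balanced and number only about 1,250 a week. Even if impedance rose, the stimulator would hold the current until it ran out of voltage, and we need only about 2–5 V. Progressive electrode damage would also tend to keep shifting the curve or eventually reduce its maximum.

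The likeliest explanation is therefore normal healing and fibrous encapsulation of the electrodes. We need a little more current to reach the same motor axons, the shift stops as the capsule matures, and the unchanged maximum indicates that the muscle can still be fully recruited.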